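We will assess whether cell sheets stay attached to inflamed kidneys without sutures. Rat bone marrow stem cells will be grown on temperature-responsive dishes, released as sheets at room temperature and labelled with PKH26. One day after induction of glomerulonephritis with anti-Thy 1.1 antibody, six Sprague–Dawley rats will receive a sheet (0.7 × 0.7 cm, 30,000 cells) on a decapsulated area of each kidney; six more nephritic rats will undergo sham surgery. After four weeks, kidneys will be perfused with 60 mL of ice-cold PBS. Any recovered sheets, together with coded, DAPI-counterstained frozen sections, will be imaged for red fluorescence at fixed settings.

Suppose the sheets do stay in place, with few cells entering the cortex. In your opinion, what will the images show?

PKH26 sits stably in membranes and is diluted mainly by division, which should be limited in a confluent sheet, so it should remain detectable at four weeks. Kidney tubules autofluoresce, but nephritic shams imaged at the same settings define that background, and a concentrated surface layer should stand out from it. Vascular perfusion clears blood and is unlikely to dislodge an adherent graft.

Recovered sheets should therefore fluoresce red, probably unevenly. Sections through the graft will show a thin, somewhat punctate red band containing DAPI-stained nuclei along the decapsulated surface, with only occasional red cells in the underlying cortex. Sham kidneys will show blue nuclei and tubular background, with no red surface band.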